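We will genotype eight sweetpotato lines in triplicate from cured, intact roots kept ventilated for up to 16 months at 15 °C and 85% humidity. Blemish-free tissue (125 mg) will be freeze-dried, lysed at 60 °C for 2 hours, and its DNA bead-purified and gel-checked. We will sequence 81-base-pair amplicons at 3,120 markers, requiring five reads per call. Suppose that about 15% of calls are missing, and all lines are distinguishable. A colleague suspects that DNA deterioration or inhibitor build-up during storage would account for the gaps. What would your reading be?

The amplicons are only 81 base pairs long, so DNA would have to be severely fragmented to lose them. That is unlikely in cured, sound roots at 15 °C and 85% humidity, which remain living tissue and maintain their DNA. The gel would reveal such damage. Phenolics may rise in storage, but sampling unblemished flesh and purifying on beads should leave little inhibitor.

Storage is therefore an unlikely explanation for the gaps. Around 15% missing calls is unsurprising for a large panel, where uneven amplification and primer-site variation leave some markers below five reads. Roughly 2,650 calls remain per sample, and all eight lines separate, so these roots are suitable for identification.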